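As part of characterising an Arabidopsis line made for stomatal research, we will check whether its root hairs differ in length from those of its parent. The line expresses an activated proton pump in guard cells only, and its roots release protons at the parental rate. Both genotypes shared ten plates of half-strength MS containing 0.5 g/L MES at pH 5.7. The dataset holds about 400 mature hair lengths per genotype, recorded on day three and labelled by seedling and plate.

The genotypes should be compared on the standard plates already measured, using plate as a block. A companion experiment at 10 mM MES is needed when one genotype's roots export extra acid, since this can lower the pH of ordinary medium, cut hair growth short and invert the apparent effect. Here the activated pump is confined to guard cells and root proton release is unchanged, so that source of bias is absent.

We will first calculate a mean for each seedling, followed by a mean for each genotype on each plate. Subtracting parent from transgenic within plates will give ten differences. After plotting these to check for outliers, we will apply a two-sided paired t-test to the plate means. The 95% confidence interval will be the mean difference plus or minus 2.262 times its standard error, which is the standard deviation of the differences divided by the square root of ten.

We will report this as the line's hair phenotype on standard medium. If the interval includes zero, its limits will show how large a change remains plausible.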